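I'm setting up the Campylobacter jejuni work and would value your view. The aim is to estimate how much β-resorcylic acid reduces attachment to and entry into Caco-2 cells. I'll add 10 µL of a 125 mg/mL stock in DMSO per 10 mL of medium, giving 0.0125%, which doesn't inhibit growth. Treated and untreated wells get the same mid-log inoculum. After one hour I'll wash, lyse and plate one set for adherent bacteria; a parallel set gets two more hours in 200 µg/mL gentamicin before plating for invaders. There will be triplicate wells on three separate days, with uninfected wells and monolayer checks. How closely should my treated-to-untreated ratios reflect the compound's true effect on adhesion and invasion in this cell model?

The one thing your treated wells get besides the compound is DMSO, so could that be shifting motility or attachment? Ten microlitres in 10 mL is 0.1%. Solvent effects on membranes and bacterial behaviour generally become a concern at around a percent or more, roughly ten times your level, and Caco-2 monolayers routinely tolerate 0.1% for much longer than your assay lasts. C. jejuni can respire DMSO when oxygen is scarce, but I wouldn't expect that to change attachment appreciably in an hour in ordinary culture medium. Adding 0.1% DMSO to the untreated wells is an easy match, though I don't expect it to move your ratios.

The rest hangs together. The compound is at about 0.8 mM, which buffered medium will handle, and since it doesn't inhibit growth, lower counts shouldn't reflect killing. Your monolayer checks cover cell loss, and the shared inoculum and handling mean that recovery losses largely cancel. I'd calculate a ratio for each day and analyse the logs with three independent replicates. The first set counts all cell-associated bacteria, but invaders are usually a small share of those. Expressing invaders per adherent bacterium will also tell you whether entry falls beyond what reduced attachment explains.

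So your ratios should closely reflect the compound's true effect on adhesion and invasion in this model, within ordinary plating and day-to-day scatter. I'd go ahead.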